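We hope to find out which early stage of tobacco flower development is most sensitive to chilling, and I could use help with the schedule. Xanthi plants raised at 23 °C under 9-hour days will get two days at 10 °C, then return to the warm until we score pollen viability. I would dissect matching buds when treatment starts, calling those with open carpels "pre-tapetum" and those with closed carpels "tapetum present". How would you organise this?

Change how you define the classes first. With your cultivar and growing conditions, the inner tapetum forms in buds whose carpels are still open. Its lead over fusion can be around two days, the length of your entire treatment. Damage to a young tapetum could thus be blamed on a stage that supposedly has none.

Begin with an age scale, because the buds you keep for pollen cannot be sectioned. On spare plants, measure corollas every day to find the time between successive flowers at each position in the cyme. Use those intervals in the plastochron index to estimate bud ages. Don't borrow timings from continuous light, as the stretch from early carpel primordia to anther meiosis can last two to three times as long on 9-hour days.

Next comes the essential part. When chilling begins, harvest matched buds from several parallel plants, covering pistils of roughly 0.5–1.5 mm and including nearly closed ones. Measure each pistil, take a surface cast and section the same bud. Apparent joining may precede true fusion, though that has very little observation behind it, so compare the two views yourself. Score fusion, inner tapetum and outer tapetum independently, allowing a bud to be −6 for the pistil and −5 for the anthers.

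Then arrange these reference buds by age. The scale is usable if their anatomical stages come out in order. It hasn't been shown to resolve the first appearance of the inner tapetum, however. Adjacent age estimates overlap there, and pistil length offers little help because it stays around 0.6 mm.

Finally, tag intact buds of corresponding ages on chilled and control plants, and follow them to pollen shed. Name each class for the anther anatomy of its reference buds. Wherever those include anthers both with and without an inner tapetum, analyse the class as transitional and keep it out of your pre-tapetum group.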